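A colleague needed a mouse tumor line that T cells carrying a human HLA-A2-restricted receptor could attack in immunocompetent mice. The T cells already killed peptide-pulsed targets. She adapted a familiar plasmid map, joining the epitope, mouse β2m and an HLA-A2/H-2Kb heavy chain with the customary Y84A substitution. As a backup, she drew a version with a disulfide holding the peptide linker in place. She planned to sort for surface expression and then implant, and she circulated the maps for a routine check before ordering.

Both maps should change. In this chimera, a single-chain trimer with mouse β2m and either Y84A or the disulfide trap can fail to stimulate a proven TCR at all. Mouse β2m may destabilize the human domains, or the substitutions may disturb presentation. Her backup shares both risks, and sorting for expression excludes neither.

The best-supported starting design uses human β2m, native Y84 and H74L. From the N-terminus, she should join the human β2m leader, the epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored heavy chain. That chain has HLA-A2 α1 and α2, with Y84 and H74L in mature numbering, followed by H-2Kb α3 to engage mouse CD8. She also needs a matched trimer carrying an irrelevant epitope.

Her checks should run in this order:

1. Retest the T cells on pulsed cells expressing the untethered heavy chain, using IFN-γ pretreatment if surface HLA is low. This distinguishes receptor trouble from construct trouble.
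2. Stain for human β2m to confirm surface trimer.
3. Pilot killing and cytokine assays against both trimers, including undiluted supernatant because there may be little signal.
4. If recognition fails, vary β2m species and groove substitutions separately, selecting by specific response.
5. Test a nearly nonbinding TCR on each tumor line, since abundant antigen can flatter poor receptors.
6. Compare engineered and parental tumor growth in HLA-A2/H-2Kb transgenic mice. Human β2m need not provoke rejection, but her line needs checking.

The evidence is narrow, and which change restores recognition is unknown. She should revalidate any new epitope and draw no conclusions about natural processing. This advice does not count against conventional fully human or fully mouse trimers.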